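Calcium imaging with Fura-2 is meant to cancel differences in dye amount by dividing one fluorescence signal by another. Yet the two can fade at different rates, so the ratio drifts while calcium stays constant. Division removes only those disturbances that both measurements share in proportion.

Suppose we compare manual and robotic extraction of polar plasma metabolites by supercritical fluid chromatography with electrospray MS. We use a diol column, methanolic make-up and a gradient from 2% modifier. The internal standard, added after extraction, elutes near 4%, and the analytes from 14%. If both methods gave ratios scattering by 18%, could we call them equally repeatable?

Standard and analytes, like the two fluorescence signals, are read under different conditions, so a disturbance to one survives division. Here the disturbance is erratic, leaving no smooth drift to correct. Peaks in CO2-rich eluent can fluctuate in area despite make-up flow and steady retention, probably because the spray pulses. The standard's noise could dominate both estimates and conceal the better extraction.

Before comparing methods, raise the start to about 10%, just under what the first analyte needs. Treat this as provisional, and inject one extract six times at each start. The standard's raw area should become steadier while the analytes remain resolved. If it falls into the solvent front, or ratios scatter more than raw analyte areas, replace it with a standard eluting among the analytes.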